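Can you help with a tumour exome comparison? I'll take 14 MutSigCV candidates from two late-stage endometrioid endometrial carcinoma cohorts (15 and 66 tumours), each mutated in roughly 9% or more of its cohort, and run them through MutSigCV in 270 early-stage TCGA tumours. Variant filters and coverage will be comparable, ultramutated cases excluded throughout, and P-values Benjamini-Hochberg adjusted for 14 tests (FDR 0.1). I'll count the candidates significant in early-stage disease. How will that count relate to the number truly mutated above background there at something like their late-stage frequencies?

Let's begin with what MutSigCV responds to, which is an excess of nonsilent mutations over the background expected for that gene in those patients. Could we miss a real excess for lack of power? A frequency of 9% in 270 tumours means about 24 mutated cases. With a rough average of 5 to 10 mutations per megabase, a 2 kb coding sequence collects about three to five by chance. That is a wide gap, and we are correcting for only 14 tests. Background would have to be several times higher to hide it. A very long gene might manage that, but these candidates already stood out in much smaller cohorts.

Could something else give the signal? Excluding ultramutated cases leaves the microsatellite-unstable tumours, whose frameshifts in coding repeats can exceed the modelled background without selection. That matters for calling an individual gene a driver, but much less for asking whether its excess recurs in early disease under comparable filters.

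If a candidate had no excess, we would usually see a handful of mutations and an unremarkable adjusted P-value. False discoveries should add roughly one gene at most. A gene with a real but smaller excess could also pass, so we should list the frequencies beside the P-values.

We therefore expect the count to be close to the true number, capturing nearly every candidate mutated above background at its late-stage frequency. A nonsignificant candidate is probably less often mutated in early disease than its late-stage estimate suggests, although estimates from 15 tumours are easily inflated.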